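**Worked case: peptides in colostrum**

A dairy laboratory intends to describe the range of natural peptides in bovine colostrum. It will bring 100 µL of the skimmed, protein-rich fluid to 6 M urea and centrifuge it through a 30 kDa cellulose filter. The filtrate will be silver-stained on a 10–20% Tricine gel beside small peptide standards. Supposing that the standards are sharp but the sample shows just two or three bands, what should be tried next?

One might fear that small peptides had run off the gel or failed to stain, but sharp standards argue against a general failure of either kind.

The more telling point is that part of the sample never reaches the gel. If what is left behind differs from what goes forward, totals fall and proportions shift. An anatomist who loses the thinly populated margin of a retina, for example, counts too few cells while overestimating their density.

Here the unexamined portion sits on the filter. Peptides associated with milk proteins or the membrane could remain there, leaving only the freer ones to be seen. Colostrum would then appear simpler than it is.

For colostrum this is a suspicion, but wound fluid offers a precedent. There, filtration in urea alone gives sparse gels and fewer mass spectrometry identifications, and a surfactant or acid improves both, probably by reducing binding. The next step is therefore re-extraction. Mix three 100 µL aliquots with 300 µL each of fresh buffered 8 M urea. Leave one plain, make one 0.05% in RapiGest, and make one 0.1% in trifluoroacetic acid. After 30 minutes, filter and compare equal volumes. Extra bands with an additive would show that the original extraction was inadequate.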